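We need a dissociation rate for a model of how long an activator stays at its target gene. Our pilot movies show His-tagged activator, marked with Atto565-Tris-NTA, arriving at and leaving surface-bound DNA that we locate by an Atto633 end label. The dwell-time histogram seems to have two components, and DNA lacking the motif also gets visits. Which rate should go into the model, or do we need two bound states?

Most people would subtract off-target events and fit two exponentials. However, one component could be your activator's label sticking to Atto633. Those events would occur only at DNA positions, survive subtraction, and enter your model as a false bound state. The interaction has only been reported qualitatively, so you cannot recognize it by lifetime. Bleaching may not help, because the product stays attached.

Remake both templates with a unique NdeI site about six bases from the labeled primer's 5′ end, well clear of the footprint. Map them gently with fiducial beads, then digest in darkness for long enough that spot loss plateaus. Wash, correct drift, and reject spots that remain red. Confirm tethering by staining a spare chamber. Start recording, add activator, and collect dwells at the saved coordinates.

Compare cut and uncut motif-free DNA using labeled activator and label alone. If they match, your pilot data are usable. Otherwise, fit only the cut templates, allow for photobleaching of the protein label, and consider two states only if both components persist.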